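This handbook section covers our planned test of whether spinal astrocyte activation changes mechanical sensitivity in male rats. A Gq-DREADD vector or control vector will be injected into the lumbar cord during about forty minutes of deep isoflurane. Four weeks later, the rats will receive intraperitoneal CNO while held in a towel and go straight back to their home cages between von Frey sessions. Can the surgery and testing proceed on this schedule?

A hasty review might reject this schedule on seeing isoflurane in an astrocyte experiment. The hypersensitivity is lost when CNO is given to untouched rats under deep isoflurane, so that anesthesia coincides with activation. Here the anesthetic ends four weeks before any CNO is given, and the schedule is sound.

1. Perform the vector injection under isoflurane with the approved perioperative care. This operation delivers the gene and does not activate the receptor.
2. Allow the full four weeks, because the wound must heal and the receptor must be expressed.
3. Habituate the rats and take fresh von Frey baselines, so that any lasting effect of surgery is not attributed to CNO.
4. Inject both vector groups with CNO at 3 mg/kg and release them into their cages as planned. Awake, freely moving DREADD rats develop the hypersensitivity, and the control-vector rats reveal any effects of the drug itself.
5. Test at about 1.5, 4.5, 24 and 48 hours to capture the response and its resolution.

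No extra anesthesia comparison is needed, so schedule the surgeries as written.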